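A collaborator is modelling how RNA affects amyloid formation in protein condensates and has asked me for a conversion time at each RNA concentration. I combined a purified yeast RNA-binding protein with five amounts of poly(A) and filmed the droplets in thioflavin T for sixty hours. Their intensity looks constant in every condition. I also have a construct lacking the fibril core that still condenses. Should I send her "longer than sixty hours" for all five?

Please don't send that bound, since it could hide a real RNA dependence. A sample can convert during filming while its droplets seem to glow just as before. How widely this happens is uncertain, so test your protein against a bulk measurement.

Load the titration into a sealed plate with 10–20 µM dye and immediately begin logging whole-well emission at 485 nm, with excitation at 440 nm. Hold temperature and agitation steady. RNA can itself enhance the dye's signal, so subtract a matching RNA-plus-dye blank at every concentration. Your core deletion will show how much condensates drift without fibrils.

Wherever the signal climbs well beyond that drift, wait for a plateau and read off the time at which F = (F0 + Fplateau)/2, where F0 is the freshly condensed value. Establish by electron microscopy that the climb coincides with newly formed, unbranched fibrils. As a further check, adding preformed fibrils should bring the midpoint earlier.

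Give your collaborator these half-times and their spread across independent batches. Mark conditions with level traces as having no detected conversion.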